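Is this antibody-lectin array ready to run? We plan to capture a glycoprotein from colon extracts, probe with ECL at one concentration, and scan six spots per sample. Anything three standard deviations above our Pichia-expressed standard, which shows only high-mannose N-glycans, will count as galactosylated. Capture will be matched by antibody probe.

Best answer: Everything rests on one reference whose inactivity is assumed. An active reference swallows the difference you're seeking, as when a DMSO and polyethylene glycol vehicle eases infection in mice and shrinks a drug's apparent benefit. If your standard lights up, galactosylated extracts will be called negative.

High-mannose yeast protein can bind ECL, GSL-1 and EEL, and its ECL and GSL-1 signals can top a galactosylated form's. The reason is unsettled and not all labs find it, so first compare yours with buffer-only spots.

Then add β1-4-galactosidase digests of your extracts, with mock digests, verified removal and rechecked capture. Move the cutoff to the digested mean plus three standard deviations, and count only samples that pass it and lose signal when digested.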